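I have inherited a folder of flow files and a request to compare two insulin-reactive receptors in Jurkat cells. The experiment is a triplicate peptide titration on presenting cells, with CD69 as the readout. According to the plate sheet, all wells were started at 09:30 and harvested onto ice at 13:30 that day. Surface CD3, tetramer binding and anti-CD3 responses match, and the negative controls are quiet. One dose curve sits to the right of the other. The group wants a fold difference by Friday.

A rushed ratio could understate the gap if it came from overnight cultures. CD69 levels off with time, the weaker receptor closes in, and I would end up reporting mostly that both got there eventually. So I need the incubation length before I fit anything.

The sheet gives 09:30 to 13:30, which is 4 hours, and that covers the anti-CD3 wells too. These cells had no night in which to catch up, and the curves are visibly separate. I can analyse the files as they stand.

I will gate on live Jurkat cells, exclude the presenting cells, and plot CD69 intensity against log peptide concentration. After fitting both curves, I will choose one response level within the rising portion of each and read off the two doses. Dividing the right-hand curve's dose by the left-hand curve's dose gives the fold difference. I will check that percentage positive tells the same story.

The matched controls argue against differences in expression or general signalling capacity. I will send the ratio with its replicate spread and state the incubation time in the legend.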